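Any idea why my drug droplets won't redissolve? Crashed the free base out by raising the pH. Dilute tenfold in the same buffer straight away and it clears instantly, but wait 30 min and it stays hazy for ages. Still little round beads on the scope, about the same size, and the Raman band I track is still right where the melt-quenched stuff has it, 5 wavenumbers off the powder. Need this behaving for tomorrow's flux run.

My best bet is that the droplets are crystallising. They can stay round as they do, and another polymorph can share the amorphous band position, so your band only argues against the powder's form. They could also be hardening into amorphous glassy beads, which dissolve more slowly as they lose water and densify.

Check fresh and aged beads, still wet, between crossed polars and press on the coverslip. Bright beads, rims or crosses suggest crystallisation, while dark beads that stay rigid or crack suggest glass, though tiny crystals can look dark too. Compare the whole Raman spectrum with the melt's for sharper peaks or new shoulders. Also stir a diluted sample at 37 °C. Glass should eventually clear below the amorphous solubility, whereas crystals will persist if you're still above their solubility.

For tomorrow, make each donor fresh. Keep the drug in its acidic stock, raise the pH in prewarmed, well-stirred buffer, ideally in the donor cell, and start within a fixed minute or two. Rehearse today, repeating your dilution test across the full run length, since the beads can age in the cell too.

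If they do, replace the donor before that happens, or work just below the concentration where haze appears. That gives nearly the same initial flux, though without a reservoir. If you find crystals, try about 0.1 mg/mL of predissolved HPMC or HPMCAS, in the controls as well.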